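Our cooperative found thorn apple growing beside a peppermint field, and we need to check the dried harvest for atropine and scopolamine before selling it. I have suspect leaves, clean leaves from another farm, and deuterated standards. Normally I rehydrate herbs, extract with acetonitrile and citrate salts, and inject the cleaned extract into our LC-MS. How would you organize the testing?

I would start without rehydration. Citrate holds the pH around 5, where both alkaloids are almost entirely cations. A water layer can probably carry much of them into the waste, making a contaminated harvest look clean.

Add your deuterated standards to 2.5 g of dry, ground mint. Add 20 mL of acetonitrile, vortex for a minute, and shake for 30 minutes. Mix in about 1.6 g of your citrate salt blend and centrifuge. Clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, and spin again. Dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, and filter.

This approach rests on limited work with spiked tea, so peppermint needs its own check. Extract clean leaves with and without water at the same acetonitrile volume. For each, divide the raw area from spiking before extraction by that from spiking afterward. Rehydrate only if recovery and peak size support it.

Finally, extract suspect leaves with acidified aqueous methanol too, because dry acetonitrile may miss alkaloids enclosed in thorn apple tissue.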